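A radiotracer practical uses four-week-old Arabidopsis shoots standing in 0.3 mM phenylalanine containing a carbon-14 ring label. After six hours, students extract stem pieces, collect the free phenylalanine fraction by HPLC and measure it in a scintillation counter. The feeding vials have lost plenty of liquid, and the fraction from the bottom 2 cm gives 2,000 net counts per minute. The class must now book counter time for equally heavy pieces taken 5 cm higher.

Question 1: What count rate should the class expect, and how long should each count last?

Answer: Free label above the base is typically 20–30 times lower, whichever isotope is used. Dividing 2,000 accordingly gives about 70–100 net counts per minute. Time equals desired counts divided by rate, so collecting 2,000 net counts takes 20–30 minutes per vial. A background count needs time as well.

Question 2: Why not predict the rate from absorbed radioactivity minus normal lignin use?

Answer: That treats all untraced label as free phenylalanine available to the upper stem and can overshoot a hundredfold. The lignifying base gets first access and appears to consume more when supplied with more. Even uniform native phenylalanine would not show that tracer gets past it.

Question 3: What should be checked before booking?

Answer: The expected drop comes from a narrow set of conditions, and its cause is inferred. The class should rinse consecutive 2 cm pieces from spare fed shoots, count their purified phenylalanine fractions and adjust the booking. Total tissue counts would include downstream products.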